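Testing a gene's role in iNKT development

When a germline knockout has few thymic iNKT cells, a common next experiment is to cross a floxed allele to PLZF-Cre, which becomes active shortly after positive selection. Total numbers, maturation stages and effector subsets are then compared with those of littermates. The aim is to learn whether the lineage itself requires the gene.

Promoter onset is a poor guide to the outcome. PLZF-Cre can excise late and incompletely, and protein outlasts its gene, so deleting a required gene may leave every population normal.

At each stage, measure excision with a reporter in the allele or by genotyping sorted cells. Then calculate residual protein from fluorescence as (deleted − background) / (stage-matched control − background). Expect the germline defect only if most cells lose the protein before the step requiring it. Check each target separately, since efficient excision, rapid turnover or a continuing need in mature cells can still produce strong defects.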